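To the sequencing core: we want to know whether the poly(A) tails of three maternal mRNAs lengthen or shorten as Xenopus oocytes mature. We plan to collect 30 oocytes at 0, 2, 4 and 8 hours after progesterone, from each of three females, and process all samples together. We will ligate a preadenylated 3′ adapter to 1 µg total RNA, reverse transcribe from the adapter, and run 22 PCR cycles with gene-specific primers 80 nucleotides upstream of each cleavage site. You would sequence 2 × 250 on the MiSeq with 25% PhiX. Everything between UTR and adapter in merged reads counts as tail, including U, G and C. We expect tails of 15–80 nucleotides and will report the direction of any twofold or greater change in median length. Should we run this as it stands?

We need to know whether anything besides tail length could make the later samples read differently from time zero. Oligo(dT) selection would favor whichever stage had longer tails, but we are ligating to total RNA, which is mostly ribosomal and changes little in amount during maturation. Could shortened messages vanish and leave only long-tailed survivors? In many cells they could, but deadenylated mRNAs are unusually stable in Xenopus oocytes. Hours in culture are also an unlikely cause of a twofold shift, since fully grown oocytes remain stably arrested without hormone. Each female supplies her own baseline, and processing everything together removes batch differences.

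Next we should consider our definition of a tail. Terminal U or G additions may vary with stage, but they typically amount to a few nucleotides, whereas doubling even a 15 nucleotide tail takes another 15. Counting them is unlikely to produce our threshold change, and it keeps a single miscalled base from cutting a tail short.

The strongest concern is the homopolymer itself. PCR slips in long A runs and favors shorter products, and sequencing quality falls across them, so long tails may be mismeasured or merge less often. However, 80 bases of UTR plus the expected tail gives only 95 to 160 bases before adapters, so both reads span the insert, and 25% PhiX supplies base diversity. A tail of a given length also meets the same bias at every time point. That could blur exact lengths or shrink a borderline change below our cutoff, but it is very unlikely to make a twofold lengthening look like shortening, or the reverse.

Since we are reporting only the direction of large changes within each transcript, across a time course in three females, we can be confident that the method is adequate. We should run it as it stands.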